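Palmitate restores tracer labelling of the ether lipid class PE in cells with faulty peroxisomal fat breakdown, but leaves the PC class unrescued. In normal cells it lowers PC labelling, possibly because other lipids displace the labelled ones. Adding the classes blurs both effects. I take from this reading that I can't forecast a total from just one of its ingredients.

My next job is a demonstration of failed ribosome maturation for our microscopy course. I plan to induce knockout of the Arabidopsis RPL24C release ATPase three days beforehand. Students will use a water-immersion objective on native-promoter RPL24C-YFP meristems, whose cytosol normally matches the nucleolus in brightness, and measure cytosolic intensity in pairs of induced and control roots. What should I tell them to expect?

They would be adding classes too. Bound RPL24C is my PE, the part I expect to increase, and free RPL24C is my PC, which needn't follow. That only tells me a rise isn't assured. The actual direction is a fact about these roots: cytosolic RPL24C-YFP falls, opposite to yeast and human cells, although the protein is enriched on 60S particles. The imaging evidence is thin and the fall unexplained, so I won't borrow the displacement idea. Students could easily conclude that release had sped up.

I'll have them score YFP-NOG1-1 instead. It normally sits in the nucleolus and, going by yeast, can't leave the particle until RPL24C has gone. They should see background-subtracted cytosolic intensity climb relative to controls at the same settings. Before the course, I'll verify RPL24C retention by mass spectrometry of cytosolic 60S fractions from callus induced for six days.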